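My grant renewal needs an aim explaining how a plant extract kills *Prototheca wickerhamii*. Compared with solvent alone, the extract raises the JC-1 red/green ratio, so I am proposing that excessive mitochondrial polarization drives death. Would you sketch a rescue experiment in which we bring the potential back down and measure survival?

JC-1 turns from green to red as it accumulates and aggregates, which depends on dye handling as well as potential. In your species, sparse evidence indicates that depolarization controls using CCCP can also shift it redward. You may therefore have no excess polarization to rescue.

Make validation your first aim. Stain solvent, extract and a CCCP series together. Design the rescue only if CCCP clearly reduces background-corrected red/green and an independent, uncoupler-tested probe confirms hyperpolarization. Until then, propose possible mitochondrial perturbation without asserting either a gain or a loss of potential.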